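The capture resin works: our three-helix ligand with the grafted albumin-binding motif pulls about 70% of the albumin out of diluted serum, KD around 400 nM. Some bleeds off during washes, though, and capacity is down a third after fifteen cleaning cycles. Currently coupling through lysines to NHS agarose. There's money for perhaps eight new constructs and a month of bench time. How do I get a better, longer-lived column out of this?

I'd switch to a single C-terminal cysteine on a short spacer, remove the alkali-sensitive asparagines, and then tune affinity. Lysine coupling can obscure the binding face, and 400 nM is weak enough to explain albumin bleeding during washes.

Assuming you clean with NaOH, deamidation is the likeliest cause of capacity loss, followed by fouling and ligand leaching. Try 6 M guanidine on the used resin first. If capacity returns, it's fouling, so clarify the serum better and strip periodically. Ligand appearing in a blank run indicates leaching.

I'd spend the eight constructs this way:

- One is the parent with the cysteine, as your baseline.
- Two replace noncontact asparagines, especially any preceding glycine, with alanine or threonine.
- Three try affinity improvements, aiming for 20 to 50 nM so elution stays easy. Make one a substitution around the graft and two single disulfides, one near the graft and one joining the far ends of the motif-bearing helices. A distant tie can align the motif and may help more, so measure each KD beside the parent.
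- Two are held back for the combined winners, as a monomer and a tandem dimer for capacity.

Couple freshly reduced ligand to iodoacetyl agarose at pH 8.5, around 3 to 5 mg per mL of resin. For disulfide variants, omit the terminal cysteine and couple them oxidized through lysines. Epoxy resin suits harsher cleaning, while maleimide linkages tolerate alkali poorly.

Screen in weeks one and two, combine in week three, and cycle columns in week four. Four hours in 0.1 M NaOH mimics about fifteen 15-minute cleanings, making a quick screen. Alkali attacks disulfides too, so those variants may need guanidine cleaning instead.

Meanwhile, load less, allow four to six minutes of residence time, and shorten the washes.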